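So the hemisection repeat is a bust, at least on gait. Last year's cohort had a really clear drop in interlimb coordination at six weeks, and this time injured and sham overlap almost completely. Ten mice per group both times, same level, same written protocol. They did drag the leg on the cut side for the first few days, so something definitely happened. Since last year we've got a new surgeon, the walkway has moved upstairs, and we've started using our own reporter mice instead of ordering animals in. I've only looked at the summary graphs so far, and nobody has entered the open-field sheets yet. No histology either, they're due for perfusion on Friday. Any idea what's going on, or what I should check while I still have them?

My best bet is incomplete hemisections with the new surgeon. Early dragging can come from spinal shock and swelling, and a little spared ventrolateral white matter supports good recovery. Next I'd suspect the reporter line's background, then different walking speeds or detection settings upstairs. Strains recover differently, and some, such as A/J, score so poorly on coordination uninjured that a deficit can be masked.

1. Enter the open-field sheets today. Faster recovery than last year points to the lesion or strain, while a similar lasting deficit points to the walkway or a gait measure that is insensitive in this line.

2. Plot individual mice from both years. A mix of impaired and normal injured mice suggests variable lesions. If the shams have worsened, suspect the setup or strain. In that case, also compare injured and sham on girdle support (time on only the forepaws or only the hindpaws) and four-paw support, adjusting for speed. These can show shifted weight when step order is already irregular, but treat them as exploratory in your model.

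3. Watch some raw runs, checking paw labels, speed and settings against last year. Recalibrate and rerun before Friday, aiming for at least three steady crossings at comparable speeds.

4. Add blinded Basso Mouse Scale scoring and a filmed horizontal ladder test, scoring each hindlimb separately. The ladder often exposes deficits that level walking misses.

5. On Friday, keep the whole lesion segment for serial transverse sections and a myelin stain, then plot spared white matter against performance. Compare with last year's tissue if you have it, and save ear tissue before fixation for background testing.

If there is sparing, have the surgeon practice with histological checks, ideally alongside the previous surgeon. If the lesions are complete and the recordings sound, pilot reporter and purchased mice side by side, each with their own shams, before another full cohort.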